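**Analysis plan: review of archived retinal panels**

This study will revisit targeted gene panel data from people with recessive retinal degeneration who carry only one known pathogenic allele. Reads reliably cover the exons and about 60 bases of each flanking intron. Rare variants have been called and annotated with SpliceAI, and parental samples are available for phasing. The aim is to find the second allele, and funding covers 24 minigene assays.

**Selection.** Positional screening will run in parallel with general prediction. Harmful branchpoint changes often receive modest SpliceAI scores and sometimes zero, so threshold adjustment cannot retrieve them all. Every variant compatible with recessive inheritance will be annotated in BPHunter. Substitutions and deletions involving a branchpoint or either of its two upstream bases will qualify at a score of 3 or above. Variants forming an acceptor dinucleotide between the branchpoint and the existing acceptor will qualify as a separate class, regardless of predicted strength.

**Allocation.** Among branchpoint candidates, priority will go to motif deletions, changes at the branchpoint or −2, and introns with a single branchpoint. Poor conservation will carry no penalty. Each class will receive protected assays according to phase and clinical fit, with no final sorting by SpliceAI.

**Verification and limits.** Published variants of both classes will serve as pipeline controls. Assays will cover exon skipping and intron retention. Insertions and distal or newly created branchpoints may be missed. Because the added yield is uncertain, confirmations will be reported by selection route.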